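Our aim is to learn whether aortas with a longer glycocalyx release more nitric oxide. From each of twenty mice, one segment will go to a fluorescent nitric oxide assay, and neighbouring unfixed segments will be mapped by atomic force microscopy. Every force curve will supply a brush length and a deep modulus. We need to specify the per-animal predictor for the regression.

Regressing on each animal's mean length could credit thickness with an effect of coverage, since depleted patches return short, stiff fits that lower the mean. If, as seems likely, those lengths stem from cells stiffening under the probe, they are not even coat measurements. We will first inspect log modulus versus log length. Should two groups emerge, we will check that hyaluronidase transfers curves to the short, stiff group while both centers hold. With that confirmed, our first approach will be to label every curve and enter two predictors: the proportion covered, and length at covered sites alone.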